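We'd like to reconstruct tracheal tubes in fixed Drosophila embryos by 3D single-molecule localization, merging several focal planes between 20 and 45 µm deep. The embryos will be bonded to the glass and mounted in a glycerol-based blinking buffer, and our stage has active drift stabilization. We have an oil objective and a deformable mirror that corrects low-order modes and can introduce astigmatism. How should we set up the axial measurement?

Drift is what usually worries people in long stacks, but bonded embryos on a stabilized stage should keep it manageable. I would think harder about encoding height in a deliberate distortion while the specimen contributes distortions of its own. Even a modest refractive mismatch adds up over a long path. Correcting the coarse part leaves finer structure in the wavefront, which can make the intended distortion less informative.

You'll encode height as ellipticity, and your mirror will leave higher-order spherical aberration. In brain tissue, this makes spots too round within the depths you propose. Embryos differ optically, so treat it as a likely problem to test. With a single preset, I'd expect each plane to collapse towards a thin slab, breaking continuous tubes into pieces.

Let the applied astigmatism grow with depth so that one calibration stays valid. Start by recording wx − wy against z near the coverslip. Simulate spots, preferably vectorially, using your numerical aperture and the indices of the oil and mounted sample. At each depth, refocus, subtract only the correctable modes, and try amplitudes until the fitted curve matches the reference.

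In the embryo, measure depth, pre-correct spherical aberration, optimize on blinking molecules and add the calculated amplitude. Test it on one short stack before committing. Spots should stretch in perpendicular directions on either side of focus, and tube walls should coincide in overlapping planes after focal-shift correction.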